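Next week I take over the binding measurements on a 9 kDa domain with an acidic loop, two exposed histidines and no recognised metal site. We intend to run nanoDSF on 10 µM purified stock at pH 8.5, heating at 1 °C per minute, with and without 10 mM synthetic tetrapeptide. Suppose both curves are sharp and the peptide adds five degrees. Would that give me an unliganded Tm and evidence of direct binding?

Both claims depend on the tubes holding only what their labels say, and one ingredient is a thousand times as abundant as the other. At that ratio, a minor impurity in the first can match the second molecule for molecule. The protein may also bring companions from purification. Either kind of stowaway will raise the melting point if it favours the folded state.

For this domain I'd suspect metal, as histidines coordinate it readily at pH 8.5. Just 0.1 mol% in the peptide would give 10 µM, a full equivalent. My baseline could be too high, and the five degrees could reflect metal, or binding that needs metal. Sharp curves are compatible with all of these.

The absence of a recognised site doesn't mean the domain is free of stray metal, perhaps zinc, that may add to its Tm. I need untreated samples beside Chelex-treated ones. I'll wash the resin in assay buffer until the pH is steady, then treat protein, buffer and peptide individually, mixing gently for an hour at around 50 mg/mL. I'll move them off the resin into metal-free plastic, recheck pH and protein concentration, and melt all four conditions in triplicate. The treated protein alone will be my baseline. Only if treated peptide still shifts it will I report support for metal-independent binding.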